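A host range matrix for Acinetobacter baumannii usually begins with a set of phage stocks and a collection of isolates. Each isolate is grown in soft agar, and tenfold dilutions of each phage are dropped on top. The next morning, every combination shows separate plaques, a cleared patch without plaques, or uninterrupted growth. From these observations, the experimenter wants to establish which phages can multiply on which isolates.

Consider what produces each observation. A plaque requires a phage to multiply, spread through agar and kill enough cells to be seen. Plaques therefore establish replication, but their absence could mean failure at any of those stages. A cleared patch is ambiguous because concentrated lysate can kill without yielding progeny. Cells also make capsule differently on agar and in broth, although this is an unproven explanation for conflicting results. Another lawn would reproduce the same conditions, so pairs without plaques need testing in liquid.

What should be measured there? Turbidity reflects the whole bacterial population, which can grow normally while some cells release phage. We must therefore count the phage itself. The test isolate shows no plaques, so counting requires a separate indicator strain that does. This may differ from the propagation host, and a capsule-deficient mutant is worth trying. Without an indicator, a zero means nothing.

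Next, progeny must be distinguished from input. After k hundredfold transfers, a nonreplicating dose P0 leaves at most P0/100^k. Starting at 10^4 PFU/ml, two transfers leave about 1 PFU/ml. One plaque in a 5 µl spot represents 200 PFU/ml, so the input becomes undetectable.

The procedure follows from this:

1. Dilute an overnight culture 1:100 into 6 ml LB, in triplicate, and add phage to 10^4 PFU/ml.
2. Prepare a known host to confirm amplification, phage alone to measure carryover, and bacteria alone to expose prophages or inhibitors.
3. Shake at 37°C for three days, transferring 1:100 daily.
4. Sample before each transfer and at the end, filter, and titre on the indicator.

With clean controls, titres persisting well above carryover mean "replicates in liquid". Disappearance, despite amplification on the known host, means "no infection detected". Repeat late or single-replicate positives from the original stock, since they may be mutants. Report agar and broth results separately, and remember that replication does not demonstrate useful killing.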